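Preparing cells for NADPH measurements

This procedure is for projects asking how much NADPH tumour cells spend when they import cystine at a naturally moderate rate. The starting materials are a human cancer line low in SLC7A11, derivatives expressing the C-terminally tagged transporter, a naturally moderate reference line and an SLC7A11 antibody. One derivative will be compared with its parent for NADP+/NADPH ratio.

Choose the derivative by measured cystine uptake, since reducing imported cystine is what consumes NADPH.

1. Include derivatives with bands stronger than the reference. Abundance broadly tracks uptake in unmodified lines, but these engineered cells can need extra SLC7A11 to reach moderate uptake, so equal bands could understate the NADPH demand.
2. Assay [14C]cystine uptake per microgram of protein in derivatives, parent and reference together. Use unstressed cells because peroxide raises uptake, and erastin controls to confirm specificity.
3. Run the NADPH measurements on the derivative that matches the reference's uptake, however heavy its band.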